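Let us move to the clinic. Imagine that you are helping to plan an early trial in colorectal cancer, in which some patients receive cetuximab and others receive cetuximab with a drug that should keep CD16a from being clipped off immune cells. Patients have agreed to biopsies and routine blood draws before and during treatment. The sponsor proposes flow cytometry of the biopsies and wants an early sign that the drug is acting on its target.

Your most important decision is which cells to trust, and I would choose the NK cells in those blood tubes. A biopsy could make a good drug look useless. Tumour NK cells and macrophages can carry less CD16a during effective combination treatment, probably because the tumour also changes how much receptor they make and internalise.

Stain fresh blood cold, with a CD16 clone that binds regardless of the drug. Identify live CD45⁺CD3⁻CD56⁺ single cells, leaving out myeloid cells and never selecting on CD16. Use a fluorescence-minus-one control to find the percentage that are CD16a-positive, and subtract each patient's baseline value. You need to see a fall with cetuximab alone, and then a smaller fall, or none, with the combination. Monocytes may lose nothing in the first place, which would leave you nothing to rescue.

Remember that this reasoning rests on limited mouse evidence, so check the cetuximab effect in early samples before fixing a threshold. If the answer is unclear, stimulate NK cells with PMA and see whether the drug retains surface CD16a while reducing its release.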